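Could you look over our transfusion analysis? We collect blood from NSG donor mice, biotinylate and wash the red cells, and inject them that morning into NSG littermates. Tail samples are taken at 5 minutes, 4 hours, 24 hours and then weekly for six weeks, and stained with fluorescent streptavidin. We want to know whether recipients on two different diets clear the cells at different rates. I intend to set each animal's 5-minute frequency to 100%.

Your normalization is suitable. A 5-minute reference misleads when human cells go into these mice, because many are sequestered before the bleed and, with leukocyte-enriched whole blood, appear to return later. Your cells are fresh red cells from the recipients' own strain. They should be mixed and essentially all circulating at 5 minutes, so go ahead as planned.

1. Give both diet groups equal doses from the same labeled pool, and keep the first bleed's timing consistent.
2. Set the streptavidin gate with blood from an untransfused mouse, and check that labeled cells remain distinct each week.
3. Calculate survival as 100 × the labeled frequency at each time ÷ that mouse's 5-minute frequency.
4. Expect values near 100% during the first day, followed by a gradual fall over weeks as the cells age.
5. Find each animal's 50% crossing and compare the diets, treating the mouse as the unit and allowing for shared cages.

Record weights and hematocrits as well, since a diet that changes total red cell mass would also shift the labeled fraction.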